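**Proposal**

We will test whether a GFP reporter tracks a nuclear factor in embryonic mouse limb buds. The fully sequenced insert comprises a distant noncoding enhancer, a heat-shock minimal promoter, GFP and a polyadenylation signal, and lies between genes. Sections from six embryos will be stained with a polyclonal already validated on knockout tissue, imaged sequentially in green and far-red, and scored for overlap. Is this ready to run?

**Review**

Bleed-through is the usual objection, but sequential imaging of such distant channels answers it.

I also considered whether the confirming signal could arise from the very thing being tested, since measurements tied together in that way agree regardless of the truth. Some reporters carry an unadvertised piece of the native protein in frame with GFP. The antibody then stains the reporter, and ectopic cells pass as correct.

For that to occur, the transgene must encode part of the factor. This insert contains none of its coding sequence, so there is no fragment to recognise. Run the co-staining as proposed, and give both the fraction of green cells containing the factor and the fraction of factor-positive cells that are green.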